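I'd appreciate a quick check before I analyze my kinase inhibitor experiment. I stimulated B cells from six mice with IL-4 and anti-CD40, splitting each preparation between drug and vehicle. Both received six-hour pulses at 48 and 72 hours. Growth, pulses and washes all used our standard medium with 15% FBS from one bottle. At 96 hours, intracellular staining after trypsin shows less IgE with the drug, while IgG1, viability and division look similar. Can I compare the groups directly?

Yes, use the ordinary paired comparison. Pulsed treatments can themselves lower IgE when they are given without serum, because the cells lose glucocorticoids that support IgE switching. Your cells had the same 15% FBS at every stage, so there is no missing steroid to replace. Calculate the drug-minus-vehicle difference in IgE-positive percentage for each mouse, and report the mean with its confidence interval and a paired test. Do likewise for IgG1. A consistent IgE decrease can be attributed to the inhibitor under these culture conditions.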